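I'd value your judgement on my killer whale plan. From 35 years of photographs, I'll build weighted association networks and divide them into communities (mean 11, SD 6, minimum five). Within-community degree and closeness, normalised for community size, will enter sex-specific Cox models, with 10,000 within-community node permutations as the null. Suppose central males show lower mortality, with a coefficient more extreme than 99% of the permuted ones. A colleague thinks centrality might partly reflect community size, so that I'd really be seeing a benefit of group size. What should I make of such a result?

My first thought was that your communities vary considerably in size, and normalising doesn't necessarily remove that dependence. A whale can more easily associate with everyone in a community of five than in one of twenty. If size also affects survival, centrality could borrow its effect.

But consider what your permutations do. They shuffle scores only among members of the same community, so every male keeps his community's size and his own fate, and receives a score from that same community. Any link between size, typical centrality and mortality is therefore carried into the permuted datasets too. If group size were driving the result, the shuffled coefficients would show a similar apparent benefit, and yours would sit among them. Yours is more extreme than 99% of them, so it matters which whale holds which position.

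That answers my objection. I would report the hazard ratio with the permutation result and conclude that males who are more central within their communities have lower mortality, an association that community size does not explain.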